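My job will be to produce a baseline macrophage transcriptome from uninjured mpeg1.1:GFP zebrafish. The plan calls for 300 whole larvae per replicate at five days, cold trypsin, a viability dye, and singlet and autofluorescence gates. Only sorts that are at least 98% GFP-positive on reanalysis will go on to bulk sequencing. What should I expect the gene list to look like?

Sloppy sorting is the obvious worry, but the reanalysis requirement leaves little room for unlabelled passengers. What strikes me is that the same marker both selects the cells and certifies them. A promoter known for one cell type may be active in others that were never surveyed, and measuring it twice can't expose them. I remember that a worm transgene with a germline promoter can turn up in the gut as well, possibly because of its introns. The mechanism needn't be the same here, but a promoter's reputation is clearly no inventory of where it works.

Dissociating whole larvae gives every green lineage a way into my tube. I should expect macrophage genes together with others that make macrophages look oddly versatile. It wouldn't take much: if other cells supplied a tenth of the RNA, a gene fiftyfold higher in them would be inflated about sixfold.

At five days, the likely extras are *epcam* from metaphocytes, *flt3* from dendritic-like cells, *eomesa* from NK-like cells and *mpx* from neutrophils. These cells transcribe *mpeg1.1* themselves, so 98% green doesn't mean 98% macrophages. I'll propose crossing in red *mfap4*, then testing those markers by qPCR in double-positive, GFP-only and total green fractions. They should drop in the double positives. Until I have that independent evidence, I'll label the libraries "mpeg1.1-positive cells".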